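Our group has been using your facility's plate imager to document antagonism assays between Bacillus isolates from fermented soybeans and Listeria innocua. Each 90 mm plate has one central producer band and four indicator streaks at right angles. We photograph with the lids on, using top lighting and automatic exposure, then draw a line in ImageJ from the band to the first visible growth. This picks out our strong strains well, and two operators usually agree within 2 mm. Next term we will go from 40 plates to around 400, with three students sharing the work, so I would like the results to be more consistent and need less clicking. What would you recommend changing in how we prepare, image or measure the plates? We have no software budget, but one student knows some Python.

Standardise the plates and photographs first, since that makes automation easy.

- Pour 20 mL per plate, swab evenly over a printed template, and fix indicator density (0.5 McFarland) and incubation times. Include a reference producer and a producer-free control in every batch.
- Photograph with lids off to avoid glare and condensation, using a positioning jig and matt black background. Lock exposure, focus and white balance, and include a ruler and QR-coded plate ID.
- Have your student use scikit-image to read intensity along each streak, find the band edge and first sustained growth, and save a CSV plus overlays for checking. Flag any later stretch that is thinner than the control, since the first gap alone would miss inhibition farther out. Detect the edge on every plate, because Bacillus spreads. An ImageJ macro is a simpler fallback.

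Before term, validate against 40 hand-measured plates, including weak producers, aiming to match your current 2 mm agreement.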